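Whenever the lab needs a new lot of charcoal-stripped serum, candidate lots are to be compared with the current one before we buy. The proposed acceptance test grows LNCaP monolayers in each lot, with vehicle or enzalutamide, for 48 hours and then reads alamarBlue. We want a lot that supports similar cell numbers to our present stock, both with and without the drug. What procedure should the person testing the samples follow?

A hasty report would say that cells grow better with enzalutamide in some lots, and might reject good serum on that basis. In LNCaP monolayers kept in stripped serum, this drug lifts alamarBlue fluorescence in step with dose, while DNA and ATP show no change or a small decline. Brighter wells do not mean more cells, so accept or reject lots on DNA.

1. Set acceptance limits in advance, using the run-to-run variation of the current lot. This stops the results from shaping the standard.

2. Seed all lots from one cell suspension, with vehicle and drug wells for each. Prepare extra wells for ATP and counts, because measuring DNA or ATP consumes the culture.

3. Include cell-free wells for every lot, with and without drug. Enzalutamide's behaviour in such blanks is uncertain, and even a clean one says nothing about dye reduction by treated cells.

4. After 48 hours, look at the wells and read alamarBlue. Record any bright wells that appear sparse or unhealthy. Continue even if everything looks normal, since appearance cannot clear the assay.

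5. Remove the medium carefully, as LNCaP cells detach easily. Lyse the same wells and measure DNA with PicoGreen, which does not show the false increase.

6. Compare vehicle DNA between lots, then compare treated DNA divided by vehicle DNA. The first comparison tests support for the cells, and the second tests their drug response.

7. Cross-check with CellTiter-Glo, and count vehicle and treated wells. The counts matter because the accuracy of the two lysis assays against them still needs confirming in such cultures.

8. Within each lot, divide fluorescence relative to vehicle by DNA relative to vehicle. A ratio repeatedly above one with drug rules out alamarBlue as a cell count. Keep the dye only for conditions where the two track together.

Buy a lot whose DNA results fall within your limits and are backed by the cross-checks.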